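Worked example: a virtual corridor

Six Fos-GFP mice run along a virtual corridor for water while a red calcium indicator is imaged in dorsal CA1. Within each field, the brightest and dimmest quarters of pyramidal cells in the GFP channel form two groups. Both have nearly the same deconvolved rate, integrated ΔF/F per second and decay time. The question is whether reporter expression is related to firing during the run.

This apparent tie suggests that the bright cells fire more, or arrange their spikes differently. Fos-induced CA1 cells give smaller transients for the same spikes in slices, so common deconvolution settings probably undercount them. Matching decays are no safeguard, because the smaller response comes with similar kinetics and electrical properties.

Measure the imbalance in slices from the same line, with the indicator expressed the same way. Drive known single spikes and bursts in adjacent induced and non-induced cells while imaging. Divide the induced cells' integrated ΔF/F per spike by that of the others to obtain g. For roughly linear responses, use:

Firing ratio = (high-to-low ratio of integrated ΔF/F per second) / g.

A purely hypothetical g of 0.75 would turn this tie into one-third more spikes. Carry uncertainty across mice, and give a range if g changes with spike count.

Until then, report that inferred rates were similar but true Fos-high firing may be higher. The supporting slice evidence is narrow, and distinguishing spike number from pattern during running requires electrophysiology.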